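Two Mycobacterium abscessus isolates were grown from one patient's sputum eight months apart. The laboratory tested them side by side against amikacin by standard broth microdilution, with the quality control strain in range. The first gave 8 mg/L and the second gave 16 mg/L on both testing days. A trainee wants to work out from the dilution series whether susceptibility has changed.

Report no meaningful change, using the broth results as they stand. Each MIC is the first inhibitory well in a doubling series, so the shift is log2(16/8) = 1 step. Small differences in inoculum or reading can move an endpoint that far, which is why a change normally requires two steps, or fourfold.

This reasoning assumes that resistance shows itself in liquid. For durlobactam in this species that assumption can fail, and agar dilution is needed. Here the drug is amikacin, whose acquired resistance shows clearly in broth, so the usual rule holds.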